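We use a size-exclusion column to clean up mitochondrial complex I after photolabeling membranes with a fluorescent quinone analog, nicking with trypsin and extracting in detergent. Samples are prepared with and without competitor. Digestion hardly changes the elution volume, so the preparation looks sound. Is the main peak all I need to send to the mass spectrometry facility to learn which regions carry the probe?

No. A nicked complex can lose a heavily labeled piece in detergent while its hydrodynamic size barely changes. That piece would generally elute later, among smaller labeled proteins. Run gels across the entire elution and send every competable band for identification, since competition alone cannot tell your fragments from other quinone binders. Also label and digest purified complex, skip the column, and compare that lane with your peak. Extra labeled bands suggest shedding, although purification may itself change the pattern. Evidence for shedding is scant, so let these checks decide before you assign the label.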